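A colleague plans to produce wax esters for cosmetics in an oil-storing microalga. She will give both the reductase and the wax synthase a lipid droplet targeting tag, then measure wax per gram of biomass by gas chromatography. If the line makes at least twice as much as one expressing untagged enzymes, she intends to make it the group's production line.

The plan could approve an inferior line. For prodeoxyviolacein in yeast, multiple anchors can clear that threshold while giving less than half the output of the best lone anchor. Laboratories' findings are mixed, so this warrants a check in algae. She should first tag only the synthase, the final enzyme, which uses a hydrophobic fatty alcohol, and then try the reductase alone. Both lines should grow beside the double and untagged lines in triplicate, with promoters and gene copies matched. The double should go into production only if it outperforms the better single.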